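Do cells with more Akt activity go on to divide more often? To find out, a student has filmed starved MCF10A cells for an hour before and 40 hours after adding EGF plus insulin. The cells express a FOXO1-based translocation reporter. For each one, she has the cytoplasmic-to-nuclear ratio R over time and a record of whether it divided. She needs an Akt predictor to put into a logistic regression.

Start from what moves the reporter. R responds to anything that shifts the balance between nuclear export and import. As a rough model, write

R(t) = B + A(t) + N(t),

where B is the baseline, A is the induced change due to Akt, and N is the induced change from other causes, probably other kinases whose identities are unconfirmed.

Subtracting baseline gives ΔR = A + N. An early peak therefore still contains N, and a regression on it would attribute the whole mixture to Akt.

Full Akt inhibition removes A, leaving approximately N. It follows that

f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t) ≈ N / (A + N).

In this system, N rises and fades within about an hour while A persists. Inhibited cells should thus show a transient followed by suppression, and ΔR represents Akt only when f approaches zero. This gives the procedure.

1. Record matched unstimulated cells and stimulated cells pretreated with vehicle, MK2206 or ipatasertib, at the lowest fully effective doses. Using two drugs guards against the quirks of either.
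2. Calculate f from population median changes, and accept only times after it settles near zero for both. Lacking controls, discard at least 60 minutes, preferably 90. The boundary needs measuring afresh for other reporters, cells or stimuli.
3. Remove data from about 75 minutes before each sharp mitotic drop onward. Otherwise, the morphology of division leaks into its own predictor.
4. Look for a ceiling, which can hide differences during the first 4-8 hours. This long recording permits a common window of 8.5-40 hours.
5. Take each cell's median R there. For the induced change, subtract its prestimulation median.
6. Verify that inhibited scores lie near or below unstimulated scores and that inhibitor added at the plateau brings R down.

She can then regress division on the score, expecting considerable overlap between cells that divide and cells that do not.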